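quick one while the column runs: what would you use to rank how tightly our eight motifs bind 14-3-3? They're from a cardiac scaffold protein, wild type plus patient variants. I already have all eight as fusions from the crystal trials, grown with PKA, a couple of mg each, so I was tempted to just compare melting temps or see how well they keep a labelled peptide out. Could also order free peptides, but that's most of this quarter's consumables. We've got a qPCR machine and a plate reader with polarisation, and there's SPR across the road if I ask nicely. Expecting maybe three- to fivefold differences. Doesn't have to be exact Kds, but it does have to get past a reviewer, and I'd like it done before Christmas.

I'd buy the free peptides and run competition polarisation. In the fusions, tethering keeps the motif at such a high local concentration that your probe may barely compete. Both that and melting temperature also depend on linker geometry and phosphorylation, and patient variants may change how well PKA works, so a threefold ranking would be hard to defend.

- Order now, as synthesis often takes three to four weeks. Keep costs down with 1 to 2 mg each, unlabelled, 11 to 13 residues, capped and 95% pure.
- Titrate unfused 14-3-3 against 10 to 50 nM labelled peptide in HEPES, 150 mM NaCl and 0.01% Tween 20. Then fix the protein at about 50 to 70% probe bound.
- Run 12 to 16 twofold dilutions from about 500 µM, on three separate days with wild type on every plate. Report Ki with confidence intervals.
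- Measure stock concentrations by A205, or A280 if they contain Trp or Tyr, because weighing can be out by 30% or more.

If eight is unaffordable, check the fusions by intact mass, use melts as a rough screen, and buy wild type plus the three most interesting variants, claiming affinities only for those. Do the masses anyway, since lost phosphorylation could be your disease mechanism. If your linker has a serine just before the motif's arginines, locate the phosphates by MS/MS too, as PKA may phosphorylate it and that segment could bind instead, masking a weak variant. Save SPR for a reviewer's request, as it needs free motifs too.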